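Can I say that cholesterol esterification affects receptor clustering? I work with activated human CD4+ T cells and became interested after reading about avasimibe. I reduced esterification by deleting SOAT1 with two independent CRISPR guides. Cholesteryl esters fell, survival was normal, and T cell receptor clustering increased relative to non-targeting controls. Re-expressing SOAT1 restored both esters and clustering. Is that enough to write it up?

**Best answer:** The standard argument credits SOAT once esters fall and cells stay alive, and its weakness is that an inhibitor can pass both checks while acting through another enzyme. That matters when these cells receive avasimibe, which additionally suppresses glucosylceramide synthase. Someone using it would need to measure membrane ceramide and hexosylceramide, and compare the phenotype with pactimibe and eliglustat, before naming the cause.

You lowered esterification genetically, though. Your cells never saw avasimibe, so its effect on the synthase cannot account for your images, and you have no reason to add those drug controls. Two guides make an unintended edit an unlikely explanation, and the rescue ties the change to SOAT1.

Go ahead with the ordinary analysis. Compare control, knockout and rescued cells within each donor, treat donors as your biological replicates, and show editing efficiency, esters and viability next to the clustering data. You can then write that loss of SOAT1 increases receptor clustering under your conditions, supporting a role for cholesterol esterification.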